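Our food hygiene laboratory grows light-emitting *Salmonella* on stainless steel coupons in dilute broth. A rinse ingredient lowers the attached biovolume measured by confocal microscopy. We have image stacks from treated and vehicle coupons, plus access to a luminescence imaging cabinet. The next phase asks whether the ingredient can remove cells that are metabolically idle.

Biovolume falls both when matrix is damaged and when cells actively depart, so the images can separate these routes only under verified arrest. Preservative levels of sodium azide may leave departure possible. We anticipate needing nearer 6% (w/v) for 2 hours, an estimate not established for steel.

We will therefore image coupons every 15 minutes in zero or 0.5–10% azide. The working treatment will be the lowest concentration and shortest exposure that keep emission at background throughout testing. Because azide is potentially lethal, weighing will take place in a fume hood and waste will be kept free of acid.

Arrested coupons will move into ingredient or vehicle, each with or without continued azide. At 2 and 4 hours, we will express biovolume as a percentage of the matching vehicle value. Azide-bathed coupons must stay dark, and azide alone must preserve biovolume.

Loss under arrest will suggest metabolism-independent removal. Loss confined to washout coupons will support an active response. Absence of both will prompt viability and ingredient checks. Equimolar sodium chloride will control for salt stress, and conclusions will not extend to natural dormancy.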